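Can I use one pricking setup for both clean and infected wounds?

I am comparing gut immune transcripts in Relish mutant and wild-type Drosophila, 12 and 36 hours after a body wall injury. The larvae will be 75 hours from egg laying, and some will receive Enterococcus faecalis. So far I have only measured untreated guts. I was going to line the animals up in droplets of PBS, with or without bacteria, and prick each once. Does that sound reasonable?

**Best answer:** Pricking in droplets is the usual choice, but it regularly lets the pressurized larva expel its fat body and the very gut you want to assay. Sharper needles are no guarantee against this. Do both kinds of wound under mineral oil, which holds the organs in.

Apply the bacteria first by briefly dunking rinsed larvae in E. faecalis at OD600 10 in PBS. Then submerge them in 50 µL of oil on a cushion of around eight parafilm sheets. Use separate, clean pools for sterile wounds and unwounded controls, including both for each genotype and harvest. Aim a tungsten needle, about 1 µm at the tip, into the side of abdominal segment 7 or 8. Chill everyone on ice for ten minutes, still in oil, before moving them to new food.

Drop animals with tissue hanging out, and require a melanized clot when sampling wounded ones. Verify infection using 16S rRNA normalized to a host transcript, against uninfected background. There are no measured success rates behind this recommendation, so check extrusion and overnight survival in both genotypes first.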